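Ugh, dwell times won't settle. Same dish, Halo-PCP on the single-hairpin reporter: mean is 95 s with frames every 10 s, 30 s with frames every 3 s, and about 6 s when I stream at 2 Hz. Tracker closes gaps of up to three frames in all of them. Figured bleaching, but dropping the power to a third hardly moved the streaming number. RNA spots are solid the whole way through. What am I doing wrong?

You are probably merging separate short visits. Despite its nanomolar affinity, PCP can leave a hairpin within a few seconds in cells, and another molecule then takes its place. Frames every 3 or 10 s miss many of these exchanges, and three-frame gap closing bridges 30, 9 or 1.5 seconds, stitching visits or noise into one event. That would explain why your means are all about 10 to 12 frames. Bleaching would scale similarly, but your power test argues against it.

Even 6 s may be inflated. Use about 1 nM ligand and 100 ms exposures every 0.1 to 0.3 s. Analyse with zero and one gap, checking any minimum track length. Run the same analysis at RNA-free positions and on a no-hairpin reporter. Similar dwells mean false links, so label more sparsely and tighten the threshold and search radius.

Also inspect twenty streaming kymographs. If signal persists after tracks end, missed detections are splitting real events. Measure Halo intensity along each RNA track instead, and trust the lifetime once bleach-corrected survival curves agree across sub-second intervals. A weaker hairpin should shorten it if you are seeing dissociation.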